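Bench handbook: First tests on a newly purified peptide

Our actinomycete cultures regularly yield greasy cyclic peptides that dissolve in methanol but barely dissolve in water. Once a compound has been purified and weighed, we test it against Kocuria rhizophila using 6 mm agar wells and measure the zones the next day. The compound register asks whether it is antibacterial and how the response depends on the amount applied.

1. Load 0.04, 0.4, 4, 40 and 100 µg. This spread matters most, because a zone can disappear at ten times the best dose, where you might expect a plateau.
2. Use 40 µL throughout, include methanol alone and note each concentration, so that solvent effects stay comparable.
3. Leave room around every well, because the biggest zone may fall in the middle of the series.
4. Add doubling and halving steps from the best dose, since activity may have an upper limit as well as a lower one.
5. Retest blank heavy loadings next to an active dilution from the same vial. Clearing by the dilution excludes spoiled stock and an unresponsive lawn.
6. Graph all wells and register the lowest active, best and highest active doses. Fit a rising curve only where zones rise, since extending it across a decline predicts inhibition that is absent.
7. Repeat the series for each new compound or organism. Little is known about how widespread this loss is, so another system's range is no guarantee.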